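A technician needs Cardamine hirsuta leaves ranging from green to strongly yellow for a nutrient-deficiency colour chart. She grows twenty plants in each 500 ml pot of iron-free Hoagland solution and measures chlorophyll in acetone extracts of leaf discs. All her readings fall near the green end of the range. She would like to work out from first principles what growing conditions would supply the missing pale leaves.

Each plant has only 25 ml of solution. To see why that matters, follow how a leaf turns yellow.

In Arabidopsis, iron shortage induces IRT1 and NRAMP1. Both carry manganese, IRT1 also carries zinc, and the accumulating metals appear to aggravate chlorophyll loss. Colour thus reflects both missing iron and the uptake of other metals.

A pot of volume V containing a metal at concentration C holds an amount C × V. Shared among N plants, the supply per filling is S = C × V ÷ N. Raising N to exhaust trace iron therefore also lowers the ceiling on manganese and zinc uptake, favouring greener leaves. Lowering C for both metals does likewise.

For pale leaves, keep C at normal Hoagland strength and raise V ÷ N. One plant in 400 ml has 400 ÷ 25 = 16 times the present supply.

This arithmetic does not predict how much chlorophyll will be lost, and the response needs confirming in Cardamine. She should grow replicate pots at 25, 100 and 400 ml per plant, each with iron-fed counterparts, and measure newly formed leaves.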